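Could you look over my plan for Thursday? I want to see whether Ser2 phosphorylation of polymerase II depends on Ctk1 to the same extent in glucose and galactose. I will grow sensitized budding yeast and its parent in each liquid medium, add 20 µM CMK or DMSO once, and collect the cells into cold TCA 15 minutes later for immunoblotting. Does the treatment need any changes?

Your treatment is fine. A single CMK dose becomes a problem when liquid cultures run for an hour or more, because phosphorylation has begun to return by then. You are fixing the cells at 15 minutes, when the signal has fallen and recovery is still ahead, so extra doses are unnecessary. Some residual band is normal.

Responses are not identical in every lab, so use your parent and DMSO lanes to confirm that the drop is specific in each medium. Go ahead on Thursday with one dose and your planned harvest.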